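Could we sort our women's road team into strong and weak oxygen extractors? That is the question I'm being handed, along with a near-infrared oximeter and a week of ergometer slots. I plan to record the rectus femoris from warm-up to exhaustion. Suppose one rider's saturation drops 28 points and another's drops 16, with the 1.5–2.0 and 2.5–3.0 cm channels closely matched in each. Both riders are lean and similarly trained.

I couldn't assign that 12-point gap to muscle yet, because I wouldn't know what lies between each muscle and the probe. Lean riders still differ in thigh fat, and in this test those with more of it show smaller drops. The matched channels would tell me only that it matters little which channel I read. Light reaching either has passed through the same fat, which probably softens the change in both to a similar degree.

So calipers go on my equipment list. I'll measure the fat at the sensor position across the whole team, run everyone through an identical test, and take warm-up saturation minus final saturation for each woman. Then I'll graph those drops against thickness and find my two riders among teammates of comparable fitness.

If the graph runs downhill, I'll try setting each rider against others with about the same thickness and see whether she still stands out. A flat but imprecise fit won't clear fat of involvement. Nobody gets called a weak extractor until I've read her drop beside her skinfold.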